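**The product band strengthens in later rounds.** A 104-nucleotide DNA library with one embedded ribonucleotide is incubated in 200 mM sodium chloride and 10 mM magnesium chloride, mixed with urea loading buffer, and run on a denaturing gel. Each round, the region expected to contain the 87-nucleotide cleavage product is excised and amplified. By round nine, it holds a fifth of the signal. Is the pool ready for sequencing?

Confirm cleavage first. Carried-over salt lets some intact guanine-rich strands fold within minutes of cooling, even in urea, and migrate with the product, so selection enriches them too. Elute the band, heat it without salt, and rerun it immediately beside markers. Anything returning to 104 nucleotides was uncut. If that dominates, restart from an early pool.

In every round, add EDTA at twice the magnesium concentration, ethanol-precipitate, and wash with 70% ethanol. Dissolve in 7 M urea with EDTA and no added salt, heat at 90 °C for five minutes, and load immediately.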